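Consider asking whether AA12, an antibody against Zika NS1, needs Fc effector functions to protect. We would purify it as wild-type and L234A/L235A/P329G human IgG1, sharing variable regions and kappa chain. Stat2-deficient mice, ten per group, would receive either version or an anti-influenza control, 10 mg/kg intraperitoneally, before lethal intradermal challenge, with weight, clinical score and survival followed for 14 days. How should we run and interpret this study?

Let's ask what the substitutions do besides suppressing Fc receptor and C1q binding. Could they weaken NS1 recognition? They sit in the lower hinge and CH2 domain, far from the unchanged binding sites. At 10 mg/kg we expect roughly 100 micrograms per millilitre in plasma, so affinity would probably need to fall substantially to matter. That is unlikely, and a side-by-side NS1 binding curve confirms it cheaply. FcRn binding is largely preserved, so exposure should also be similar.

Purification can leave endotoxin or aggregates that stimulate innate immunity, but preparing all three antibodies alike, with routine checks, makes a large difference unlikely. Human IgG1 engages mouse Fc receptors, and Stat2 deficiency leaves those effector cells present, so the model can answer our question.

We can run it as planned, with matched dose timing and predefined humane endpoints, comparing the two AA12 versions directly. If wild-type protects while the mutant resembles the control, protection requires Fc effector function at this dose, though we cannot separate Fc receptors from complement. That is the likelier outcome, because NS1 is absent from virions and its antibodies do not neutralise entry. Equal protection would indicate an Fc-independent mechanism, and intermediate protection would suggest both contribute.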